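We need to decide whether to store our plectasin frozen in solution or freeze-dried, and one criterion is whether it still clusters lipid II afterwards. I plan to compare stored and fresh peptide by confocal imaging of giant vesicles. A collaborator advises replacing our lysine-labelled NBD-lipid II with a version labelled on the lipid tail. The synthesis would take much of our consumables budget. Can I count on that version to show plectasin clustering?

Yes. Plectasin clusters show up with the tail-labelled probe. With your present one, even fresh peptide gives none, so sound and spoiled material would look alike and you would have no basis for choosing a storage method.

Specify NBD at the far end of the isoprenyl tail when you order. Make one batch of DOPC giant vesicles at 0.4 mol% probe and divide it four ways. Leave one portion untreated, and add fresh, frozen or reconstituted plectasin to the others at 1 µM. Keep timing and microscope settings constant. Look at the fresh sample first, because patches there are what make their absence in a stored sample informative.

What the purchase doesn't guarantee is behaviour identical to natural lipid II. To show that the stored peptide itself assembles, take your preferred preparation and the fresh reference to an atomic force microscopy facility. Use membranes containing 1% dye-free lipid II, plus controls that omit it.

Order the tail probe, and choose a storage method that preserves both the patches and the assemblies seen without dye.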